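A hasty reader takes few fluorescent spots to mean few DNA breaks. Yet when an enzyme marks broken ends with dye-bearing nucleotides, natural nucleotides in the mixture probably get added first, leaving some ends dark and uncounted.

Likewise, enzymes anchored together on yeast fat droplets can yield less product than the best one anchored alone, probably because surface runs short. In both cases, poor performance may reflect the company a component keeps.

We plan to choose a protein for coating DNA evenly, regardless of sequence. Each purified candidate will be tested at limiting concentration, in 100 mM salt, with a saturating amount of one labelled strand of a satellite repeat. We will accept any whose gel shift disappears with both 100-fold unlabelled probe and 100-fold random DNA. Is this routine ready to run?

The screen makes two species share a fixed supply, so the scarcer can lose despite binding better. Protein is the limited resource, like the broken ends or droplet surface, and the probe is the displaced user. Even a tenfold preference leaves only about 9% of the band, so we could accept a protein that coats unevenly.

Unlike those cases, adjusting the mixture is insufficient, since a preferred sequence may be missing from it. A vanished shift does not establish nonspecific binding, and the labelled strand may be the weaker target. Amend the routine as follows.

1. Prepare each strand, the duplex, and scrambles matched for length and composition.
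2. Immobilise them separately for surface plasmon resonance, at about 60 response units each.
3. Inject a blank and 50 to 800 nM protein, adjusting to bracket each dissociation constant.
4. Shortlist candidates with similar affinities throughout, claiming indifference only among the sequences tested.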